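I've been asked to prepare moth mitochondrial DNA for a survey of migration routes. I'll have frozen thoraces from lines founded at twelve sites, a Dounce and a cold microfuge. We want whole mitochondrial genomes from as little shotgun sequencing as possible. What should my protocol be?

I'd be selecting material purely by how readily it sinks, and a single criterion lumps together everything that meets it. I'm reminded of knockouts that seem to express a deleted gene, because a transcribed copy elsewhere gives an equally long PCR product. My impostor would be nuclear material, possibly small or broken nuclei, and I'd pay to sequence it.

In moth thorax, 1,000 × g leaves lots of nuclear DNA suspended, and the 6,000 × g pellet that follows gains nothing over whole tissue. I'll do both spins but keep the liquid each time, then harvest at 13,000 × g, giving each 10 minutes at 4 °C. First I'll try middle forces from 2,000 to 8,000 × g on spare moths, choosing by final yield and the mitochondrial-to-nuclear qPCR ratio.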